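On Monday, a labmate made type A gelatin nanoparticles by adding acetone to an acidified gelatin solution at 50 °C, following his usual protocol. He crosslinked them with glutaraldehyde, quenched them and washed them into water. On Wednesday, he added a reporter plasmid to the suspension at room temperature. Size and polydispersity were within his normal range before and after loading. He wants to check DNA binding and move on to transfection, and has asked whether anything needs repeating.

Nothing here calls for a repeat. Hot gelatin is a problem when free chains and plasmid assemble into particles together in water. In that process, mixing at 55 °C gives much larger, less uniform particles, so the gelatin is first cooled to about 37 °C.

His particles were formed by desolvation and crosslinked two days before any DNA was added. The plasmid never met hot, dissolved gelatin, and the cooling rule gives no reason to alter his acetone step.

He should do the usual binding check. Run the loaded particles on an agarose gel beside the same amount of free plasmid and a sample of empty particles. Bound DNA should stay near the well, while unbound DNA migrates. If binding is adequate, he can measure zeta potential and transfect, including untreated cells and naked plasmid as controls.

There is also no need to add cycles of heating and chilling. Those stabilize complexes that have no chemical crosslinks, whereas his particles are already held together covalently.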